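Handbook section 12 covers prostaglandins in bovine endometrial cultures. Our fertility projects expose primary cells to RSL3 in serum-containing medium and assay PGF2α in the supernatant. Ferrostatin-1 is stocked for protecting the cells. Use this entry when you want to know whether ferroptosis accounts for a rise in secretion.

1. Incubate vehicle, RSL3, ferrostatin-1, both drugs, and cell-free medium together. Ferrostatin-1 can lower healthy cells' secretion, so matching vehicle does not prove rescue.

2. Calculate RSL3/vehicle and both drugs/ferrostatin-1, so that each treatment has its own baseline. Both denominators must be quantifiable.

3. Test the interaction by two-way ANOVA on log concentrations. A second ratio near one and clearly below the first supports ferroptosis dependence. Similar ratios leave it unresolved.

4. Report net release only if RSL3 exceeds both vehicle and cell-free medium, because dying cells stop consuming serum oxylipins.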